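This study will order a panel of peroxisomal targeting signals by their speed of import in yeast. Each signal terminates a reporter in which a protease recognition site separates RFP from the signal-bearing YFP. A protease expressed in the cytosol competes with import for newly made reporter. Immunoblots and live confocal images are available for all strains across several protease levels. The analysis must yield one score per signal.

Scores will come from RFP location. Cleavage can continue after import, probably because protease enters bound to the reporter, so band patterns can conceal large differences. RFP freed within a peroxisome remains there.

Within YFP-defined peroxisomes, we will measure mean background-subtracted RFP and divide it by the cytosolic mean to obtain B. The fraction imported before cleavage will be estimated as f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as 0.0085. At a shared protease level that leaves both pools measurable, higher f will indicate faster import.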